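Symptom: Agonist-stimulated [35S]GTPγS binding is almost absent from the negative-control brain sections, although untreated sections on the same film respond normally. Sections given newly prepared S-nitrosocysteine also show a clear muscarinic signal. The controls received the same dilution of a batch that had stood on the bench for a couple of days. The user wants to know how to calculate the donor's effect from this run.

Likely cause: The old solution is itself inhibitory. After two days in air and light, S-nitrosocysteine stock can suppress receptor responses almost completely, probably through unidentified decomposition products. A flat absorbance reading near 335 nm does not establish inactivity.

Remedy:

1. Stop normalizing to those sections, because doing so exaggerates the fresh-donor response. Use 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Repeat the run if any treatment lacks basal sections.
2. Retest the old batch against untreated and pH-matched vehicle sections with several agonists, including one for the relatively donor-insensitive adenosine A1 receptor. Reject it as a control if all responses fail.
3. Confirm that fresh-donor effects disappear with 1 mM reduced glutathione during labeling.
4. Check that a second fresh S-nitrosothiol reproduces them, while nitroprusside and 8-bromo-cGMP do not. This favors S-nitrosylation without ruling out S-thiolation.

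Limits: The interference is only qualitatively described, and thiols may or may not reverse it. A batch that tests inactive in your assay remains usable.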